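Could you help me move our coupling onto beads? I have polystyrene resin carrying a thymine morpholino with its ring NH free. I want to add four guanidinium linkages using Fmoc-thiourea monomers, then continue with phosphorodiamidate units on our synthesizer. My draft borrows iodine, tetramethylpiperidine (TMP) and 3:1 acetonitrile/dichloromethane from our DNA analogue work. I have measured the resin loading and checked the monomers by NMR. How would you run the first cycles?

The usual iodine/TMP recipe loses yield here because TMP, although hindered, competes with the morpholino NH for the carbodiimide intermediate. Its adducts become the main side products.

Replace it entirely with N-ethylmorpholine, a tertiary amine that cannot form a stable guanidine adduct. Swell the resin in dry dichloromethane alone. Add iodine, then base, then thiourea, trying 1.2 equivalents of iodine and 10–20 of base per thiourea. Those amounts need a pilot, but be generous, since excess N-ethylmorpholine improves yield and spares Fmoc. Couple manually, because sulfur can block tubing, and then transfer to the synthesizer.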